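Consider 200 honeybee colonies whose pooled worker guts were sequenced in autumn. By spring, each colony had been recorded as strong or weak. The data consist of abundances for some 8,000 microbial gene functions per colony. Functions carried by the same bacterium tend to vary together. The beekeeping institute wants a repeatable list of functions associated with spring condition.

The usual approach ranks by SHAP and trusts the list if accuracy is good, but accuracy cannot show whether the list repeats. Functions sharing a genome substitute for one another in trees, so credit shifts while predictions barely change.

Suppose a function passes selection with probability q. Treating ten splits as independent for illustration, it passes all with probability q¹⁰. Lowering q from 0.95 to 0.75 cuts survival from about 60% to 6%. Modest instability can therefore empty an intersection.

Averaging reduces that instability. In each of ten training splits, fit 20 forests with separate seeds and validation subsets. Average their Gini importances, the normalized sums of sample-weighted decreases in 2p(1−p), where p is a node's fraction of weak colonies. Keep functions preceding the descending curve's deepest point below its endpoint chord, then intersect across splits. Gini's tendency to repeat better than SHAP is empirical and reports conflict, so compare selection frequencies on shared splits.

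Redundancy also means that, with easy separation, pruning can remove informative functions at no cost in accuracy. Refit for up to five rounds, examine earlier ones if the best-AUC list is minute, and verify in independent colonies.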